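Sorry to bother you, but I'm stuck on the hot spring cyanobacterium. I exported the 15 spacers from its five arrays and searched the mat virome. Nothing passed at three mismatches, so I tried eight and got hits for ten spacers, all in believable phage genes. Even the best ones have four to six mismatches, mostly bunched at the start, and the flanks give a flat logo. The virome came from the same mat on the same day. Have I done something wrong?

Your search was sensible. With mismatches bunched at the start, my best bet is that the array finder left part of the repeat on each spacer and many of your hits are real. In arrays this short, degenerate end repeats may make it call the repeat too short. About three in four leftover bases will mismatch, so five to eight would explain your best hits. They would also put any PAM on that side inside the supposed target, where even wider flanks would miss it.

- Group the 15 spacers by repeat type and orient them using a characterized related repeat or transcription data, since predicted directions can be reversed. Line them up by each end and look for several nearly invariant columns. One conserved base is not enough, and matching repeats are no safeguard, as all five arrays can share the error.
- If there is a shared block, return it to the repeat, cutting where conservation collapses, and check that the internal repeats agree. Search again at three mismatches and rebuild the logo from ten bases on each side. A type I PAM should directly adjoin the 5′ end for several independent spacers. Treat it as provisional until an interference assay confirms it.
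- If the ends already vary and the repeats are full length, leave the boundaries alone. The hits could be chance, and believable phage genes are little reassurance in a virome. Shuffle each spacer about 100 times, preserving composition, and repeat the search at eight mismatches. If shuffled sets do about as well as the real one, discard the relaxed hits.
- If the real spacers clearly win, you may be seeing diverged relatives of old targets. Rebuild the logo from the best hit per spacer, extending each alignment to the full spacer length. Mixing strands or systems can erase a real PAM, and ten targets make a weak logo.

Sampling on the same day does not guarantee matches. Spacers record past infections, the phages now circulating may be those that escaped them, and a virome can miss plasmids and dormant prophages.

If you still have nothing, search the unassembled virome reads, a cellular metagenome from the mat and hot spring sequences in IMG/VR. You can also use your repeats to pull more spacers from mat metagenome reads, which could give you hundreds to build a logo from.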